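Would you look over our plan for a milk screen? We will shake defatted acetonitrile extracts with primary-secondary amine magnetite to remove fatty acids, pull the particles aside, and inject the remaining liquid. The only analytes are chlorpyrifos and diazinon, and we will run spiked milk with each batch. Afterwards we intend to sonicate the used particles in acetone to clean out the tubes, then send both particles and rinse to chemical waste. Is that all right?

The usual approach is to keep the cleaned extract and discard the sorbent and its rinses, and its flaw is that anything you wanted from those rinses goes with them. That matters when these particles are used to capture long-chain PFAS from defatted milk extract at pH 6. Brief sonication in plain acetone elutes those compounds without base, and acetonitrile and methanol release them too. A PFAS analyst should therefore analyse the acetone and check any organic wash before throwing it out.

Your only analytes, however, are two pesticides, and you measure them in the liquid left after clean-up. The particles serve to carry away interferences. Whether a later rinse takes PFAS off them cannot change either pesticide result, so you have no reason to save it or trace PFAS through the fractions.

Use your spiked milk to confirm pesticide recovery in the ordinary way, alongside a blank. Then go ahead as planned, injecting the cleaned extract and putting the spent particles and acetone into chemical waste.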